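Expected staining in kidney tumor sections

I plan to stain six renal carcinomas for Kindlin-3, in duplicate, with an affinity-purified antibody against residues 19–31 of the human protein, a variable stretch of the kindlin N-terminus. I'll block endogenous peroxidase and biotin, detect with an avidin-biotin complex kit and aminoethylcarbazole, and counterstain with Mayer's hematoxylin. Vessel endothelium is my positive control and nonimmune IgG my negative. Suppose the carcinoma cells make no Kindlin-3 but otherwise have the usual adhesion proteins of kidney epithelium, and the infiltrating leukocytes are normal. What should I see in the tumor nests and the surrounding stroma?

The straightforward expectation is unstained tumor nests with blue nuclei, set in stroma dotted with red leukocytes. Kindlin-3 is abundant in blood-derived cells, so lymphocytes and macrophages should show red to reddish-brown cytoplasm, including any that have entered the nests. Your control endothelium should outline vessels, probably more faintly, while fibroblasts and collagen stay essentially unstained.

What could undo this is cross-reaction, because kidney epithelium expresses the related proteins Kindlin-1 and Kindlin-2. An antibody recognizing them would color the carcinoma cells even without Kindlin-3, and nonimmune IgG would not reveal the error. That would require a shared epitope, however, and your antibody is affinity-purified and directed at just 13 residues in a stretch where the family members differ. Appreciable binding to the other kindlins is therefore unlikely. Kidney's endogenous biotin and leukocyte peroxidase are covered by your blocking steps, so the IgG sections should show only counterstain.

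The expected pattern holds for all six tumors and their duplicates: negative carcinoma cells, with red staining in infiltrating leukocytes and vessel linings.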